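A formulation chemist would naturally assume that a precipitate is amorphous if one of its Raman bands matches the melted drug. Yet an unfamiliar crystal form can have its band in the same place, and a separate test of crystalline order is needed to expose it.

A microbiologist may likewise count one plasmid per gel band. But a large circle, once opened by a nuclease, can land on a linear plasmid of similar size, and two are counted as one. Both people have trusted a position that different things can occupy.

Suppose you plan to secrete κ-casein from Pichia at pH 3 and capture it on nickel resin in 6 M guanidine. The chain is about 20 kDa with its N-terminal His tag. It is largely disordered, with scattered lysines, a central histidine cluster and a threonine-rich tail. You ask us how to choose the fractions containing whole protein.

Choosing by gel position would also rest identity on one coordinate. When one change speeds a molecule and another slows it, altered forms get counted as the expected one. Here yeast proteases shorten the chain, while O-linked mannose can slow the pieces until they run well above the intact mass. You could pool fragments as glycosylated whole casein. Nickel capture offers no independent assurance, since tagless pieces can bind even in guanidine, probably through native histidines.

We recommend blotting the fractions with both anti-tag and anti-casein antibodies, ideally alongside a C-terminally tagged version. Inspect a stained gel for small pieces that escape blotting. Then submit every major band, including the highest, for Edman sequencing to find where it starts. Label a pool full length only when you have evidence for both ends.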